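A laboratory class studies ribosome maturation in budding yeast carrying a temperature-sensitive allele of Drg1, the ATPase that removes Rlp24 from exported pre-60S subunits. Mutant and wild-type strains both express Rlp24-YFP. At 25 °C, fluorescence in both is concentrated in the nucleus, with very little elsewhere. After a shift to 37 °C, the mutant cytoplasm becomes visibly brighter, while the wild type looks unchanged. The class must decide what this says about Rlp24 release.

The nearly dark cytoplasm at 25 °C is what makes these images easy to interpret. It shows that Rlp24 normally spends little time outside the nucleus. Trouble with a substrate tag arises when its resting cytosolic signal rivals the nucleolar signal, as with Arabidopsis RPL24C, where the total can fall despite increased binding to particles. A downstream factor with a lower baseline is needed in that case. Here Rlp24 itself provides the low baseline, and the class can read it directly.

For each strain and temperature, measure mean fluorescence in a cytoplasmic region that avoids the nucleus and vacuole, then subtract background. Keep illumination and exposure constant, and repeat with separate cultures. Calculate the change on warming for each strain. The warmed wild type accounts for effects of heat alone, and the scatter among its cultures shows how large a change could arise without the mutation.

If the mutant's increase clearly exceeds that scatter, the straightforward conclusion stands. Inactivating Drg1 impairs release, leaving Rlp24 in the cytoplasm when it would normally be recycled to the nucleus.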